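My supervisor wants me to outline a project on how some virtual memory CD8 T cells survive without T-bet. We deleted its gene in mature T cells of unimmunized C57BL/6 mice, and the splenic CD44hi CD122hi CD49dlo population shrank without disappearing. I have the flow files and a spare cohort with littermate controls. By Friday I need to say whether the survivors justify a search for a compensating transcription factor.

Most people would start by sorting the survivors and sequencing them against controls. However, this gate also collects Ly49+ regulatory CD8 cells, which appear to manage without T-bet. If they dominate what remains, my compensating factor might simply be a marker of another cell type. They could also make a nearly complete loss look partial.

So I will first stain the spare cohort with anti-Ly49 clone 14B11 in a separate channel, setting the boundary with naive CD8 cells and NK cells. For each mouse, virtual memory frequency is the old gate frequency × (1 − f), where f is the Ly49+ share. I will count both subsets per spleen and check whether dimmer CD122 has pushed cells outside the gate. Ages must match too, since the regulatory cells peak in midlife.

Labs have not all seen the same pattern, so I will verify Helios enrichment in our Ly49+ fraction. I will recommend the search only if a convincing Ly49− population persists after also excluding Ly49A and Ly49G2. Our existing files cannot settle that.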